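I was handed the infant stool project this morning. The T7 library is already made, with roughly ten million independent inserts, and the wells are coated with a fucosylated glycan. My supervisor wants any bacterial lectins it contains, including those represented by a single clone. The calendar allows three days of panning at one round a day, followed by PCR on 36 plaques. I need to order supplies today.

First I must calculate the number of rounds, because that decides whether I see anything. I need n = log(target odds / starting odds) / log(E), with odds of f/(1−f) for clone fraction f. The net gain per round, E, may be just 10–15 on glycans, even with sugar elution. Going from 10⁻⁷ to 10% therefore takes about five or six rounds. I will order for eight.

The current calendar would leave a single clone near one in 3,000 at the better rate, giving my 36 plaques about a 1% chance of including it.

That E is only a tentative figure. Alongside the library, I will run a known lectin phage diluted in insertless phage at 10⁻³, 10⁻⁵ and 10⁻⁷, following it by plaque PCR.

I will load about 3,000 copies per clone, elute with 100 mM fucose, and keep every lysate. Repeated insert sizes, verified by sequence, will mark progress, and purified protein must confirm binding. Going longer will cost diversity, but I cannot use diversity that my plaques never sample.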